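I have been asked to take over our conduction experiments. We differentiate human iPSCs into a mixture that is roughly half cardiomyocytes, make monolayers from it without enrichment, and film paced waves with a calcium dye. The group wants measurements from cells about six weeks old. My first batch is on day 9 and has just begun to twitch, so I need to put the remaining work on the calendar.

My instinct is to leave the wells alone for a month and make the monolayers near the end, giving non-myocytes less time to take over. But that would mean dissociating old cardiomyocytes. From around day 20, these mixed cultures can lose much of their ability to knit back together, and I could end up interpreting missed beats that my own schedule caused.

So I have two ages to choose. Recording stays on day 42. Replating belongs between days 12 and 18, and I will book day 15, provided beating is coordinated. I will use TrypLE for about 5 minutes at 37°C and seed onto Matrigel in RPMI/B27 with 10 µM Y-27632. The cells then get 27 days on that surface, comfortably above the 10-day minimum.

Every group will share those dates, and I will spare some wells from dissociation as controls. Good staining will not prove that the sheets conduct, so I want continuous waves following every stimulus at 60 and 100 bpm.

The cutoff comes from one laboratory. I will test ours with day 14, 18 and 24 replatings, all recorded on day 42.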